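More H3.3 means faster exchange: that is the working assumption when mapping this histone, one of the proteins around which DNA winds. At some edges of repressed chromatin in fly cells, however, H3.3 is plentiful where direct labelling shows slower exchange, perhaps because it remains in place longer. Abundance alone cannot separate supply from length of stay.

**Exercise**

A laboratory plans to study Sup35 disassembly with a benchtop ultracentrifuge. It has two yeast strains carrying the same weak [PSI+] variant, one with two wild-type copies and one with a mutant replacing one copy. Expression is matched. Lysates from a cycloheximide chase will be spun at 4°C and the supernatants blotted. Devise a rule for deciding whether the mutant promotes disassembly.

**Solution**

The supernatant is a standing amount being used to infer a flow. Such amounts exaggerate input when residence is long and understate it when residence is short. Released monomer corresponds to newly deposited histone, but its stay is cut short by aggregate ends. A rule demanding a stronger supernatant band would reject some effective mutants. Unlike the chromatin case, this one needs no labelling, because a control strain and an inhibitor can expose the hidden flow.

In weak variants, monomer is still incorporated after translation ends, and the soluble pool shrinks. Enhanced disassembly may only prevent that shrinkage. Split at least five cultures per strain between cycloheximide with and without 3 mM guanidine hydrochloride, an Hsp104 inhibitor. Confirm that the supernatant signal is monomeric, since polymers shorten during the chase. Calculate after/before ratios at about 100 minutes. Accept the mutant if its ratio significantly exceeds wild type's, even without exceeding 1, and guanidine significantly lowers it again.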